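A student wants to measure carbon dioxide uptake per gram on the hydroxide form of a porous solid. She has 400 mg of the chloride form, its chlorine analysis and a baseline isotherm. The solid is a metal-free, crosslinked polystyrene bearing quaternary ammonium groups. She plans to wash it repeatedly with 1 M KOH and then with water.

**When can KOH spoil such an exchange?** With Co2Cl2(bbta), it can produce Co(OH)2, probably by stripping cobalt from the linker. That framework instead gets three 24-hour, room-temperature soaks in fresh 1 M aqueous ammonia, at 1 mL per mg. Results vary between laboratories, so check that product by diffraction.

**Does that concern apply here?** No. Her polymer contains no metal that could precipitate as a hydroxide.

**What should she do?** She should use KOH as planned, rinse with carbon dioxide-free water, and confirm chloride removal before measuring uptake.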